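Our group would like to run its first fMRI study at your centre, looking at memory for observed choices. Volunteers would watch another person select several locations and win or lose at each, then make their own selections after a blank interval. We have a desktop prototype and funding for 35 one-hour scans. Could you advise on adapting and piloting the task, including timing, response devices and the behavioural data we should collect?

I would use an event-related design with about 40 minutes of task in four runs, leaving 20 minutes for positioning, a structural scan and field maps. Budget for two or three pilot scans and a few exclusions, giving roughly 28 to 30 usable participants. That is reasonable for sizeable within-person effects but weak for individual differences.

As a starting point, show four choices with outcomes for 1.5 to 2 seconds each, followed by a fixation delay jittered between 4 and 10 seconds, a 4-second window for two selections, and 3 to 8 seconds between trials. That gives about 100 trials, so keep to two or three conditions. Jitter helps separate observation, retention and choice, although you should simulate the design to check this. If responses to individual wins and losses matter, add 2 to 5 seconds between them and accept fewer trials. Include a control with outcomes left visible, and omit or delay feedback on participants' own choices.

Replace the mouse with an MR-compatible button box. One button per location is simplest, with two four-button boxes covering eight locations. Revealing a shuffled button mapping only at choice prevents people from holding finger movements in mind, but needs practice. Larger arrays call for a button-driven cursor with a random start. Use large outcome symbols that differ in shape, and start each run from the scanner trigger.

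Pilot the exact timings on 15 to 20 people outside the scanner, aiming for about 70 to 80% accuracy if you want to compare remembered and forgotten items. Log every demonstrated location, outcome and serial position, along with choices, response times, misses, actual onsets and scanner pulses. Add occasional outcome memory probes with confidence ratings, since choices alone cannot distinguish forgetting from exploration or indiscriminate copying.

Check each pilot volunteer's omitted wins and repeated losses separately. Once a demonstration is hidden, a minority may simply reproduce it, losses included, despite passing an instruction quiz, and you would mislabel locations they remembered as forgotten. This is easiest to spot if your prototype allows as many selections as were shown and includes demonstrations with few or no wins. Ask people what they were trying to do, and decide before scanning how you will analyse habitual copiers.

Train volunteers just before scanning, and analyse the first pilot completely before booking the rest. Please send us the prototype and your main contrast, and start ethics and safety approvals now.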